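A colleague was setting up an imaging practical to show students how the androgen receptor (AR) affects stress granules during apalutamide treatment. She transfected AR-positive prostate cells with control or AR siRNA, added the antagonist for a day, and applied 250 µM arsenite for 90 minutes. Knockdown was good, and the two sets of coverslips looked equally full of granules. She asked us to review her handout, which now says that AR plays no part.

These coverslips cannot support that statement. Although 250 µM is half the customary dose, it is still about ten times too high. AR's contribution is lost above about 100 µM, probably because strong stress overrides it. Fixation was also too late, since knockdown only slows assembly.

She should rebuild the practical around sensitization. Enzalutamide makes AR-positive cells form granules at about 20 µM arsenite, which induces none alone, and other AR antagonists can act similarly. After 24 hours of apalutamide or vehicle, with 10 µM enzalutamide as a reference, she should give control-siRNA cells 0, 10, 20, 50 or 100 µM arsenite for an hour. The right dose is the lowest that yields clear granules in combination while both single treatments remain at background.

Students can then compare knockdown with control under that combination at 30, 60 and 75 minutes. An early shortfall that closes by the last time means delayed assembly. The window derives from a single line and siRNA, so she should rehearse it with an independent siRNA before rewriting the handout.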